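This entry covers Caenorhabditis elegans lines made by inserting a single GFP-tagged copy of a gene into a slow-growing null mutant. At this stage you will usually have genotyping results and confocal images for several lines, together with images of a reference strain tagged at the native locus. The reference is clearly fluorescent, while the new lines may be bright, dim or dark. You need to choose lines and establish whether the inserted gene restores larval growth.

1. Choose lines by genotype, and keep correct ones even if they are dark. Reject wrong insertions, mutated inserts, lines retaining the native gene and lines with unrelated sickness. Worms can need far less protein than a microscope can distinguish from autofluorescence, so sorting by brightness can throw away working lines.

2. Provisionally expect growth near wild type. A visible reference proves only that native amounts can be seen. Treating a dark line as a null can underestimate its growth by almost the full size of the defect.

3. Describe expression separately. Take long exposures beside untagged mutants at identical settings, and estimate what fraction of the reference signal would be lost in the background. This gives "undetected" an approximate upper bound.

4. Commit to two or three verified lines before measuring growth, and report each one. Choosing afterward favors the answer you hoped for.

5. Grow synchronized larvae beside wild type and the mutant in at least three independent experiments. Confirm similar starting lengths, then divide length at a preselected time by initial length, so that a head start is not mistaken for rescue.

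6. Calculate (test line − mutant)/(wild type − mutant) from those fold changes. Zero indicates no rescue and one indicates complete rescue. Estimate uncertainty between experiments, because worms on one plate share their conditions.

7. Accept lines that consistently exceed the mutant and approach wild type, whatever their brightness. If a line fails, check for background mutations or interference from the tag before blaming low expression, since either can also impair growth.

8. Limit your claim to growth. The minimum protein requirement is rarely known, and some dark lines will fail, which is why each needs testing. Restored growth does not establish normal localization or other functions, so measure those directly if they matter.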